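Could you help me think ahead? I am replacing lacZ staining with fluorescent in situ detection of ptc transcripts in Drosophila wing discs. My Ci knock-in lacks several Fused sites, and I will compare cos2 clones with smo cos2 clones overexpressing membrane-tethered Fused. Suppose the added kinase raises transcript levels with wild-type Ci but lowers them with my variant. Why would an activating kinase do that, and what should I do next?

This can happen in wing disc clones lacking Cos2, even to a variant that responds well when Cos2 is present. Changing the readout leaves that genetic situation intact. Nobody knows the cause. Possibilities include active Fu trapping Ci in condensates, excess Fu protein binding Ci, and your baseline clones retaining smo.

First establish whether the variant responds with its scaffold in place. With each knock-in as the only Ci source, test it and wild type in smo clones expressing GAP-Fu. Also compare their anterior-posterior borders in normal discs and in fu^(mH63) discs, which lack Fu kinase activity. Normalize to control borders from the same experiment, and stain full-length Ci to see whether protein levels drop.

If the decrease itself matters, compare smo cos2 clones with and without activated Fu, verifying that wild type goes up. Should your variant still go down, substitute kinase-dead Fu. A comparable drop implicates excess protein, whereas its disappearance implicates kinase activity.

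Meanwhile, do not call the variant unresponsive. Decide that from the smo clones and the borders together.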